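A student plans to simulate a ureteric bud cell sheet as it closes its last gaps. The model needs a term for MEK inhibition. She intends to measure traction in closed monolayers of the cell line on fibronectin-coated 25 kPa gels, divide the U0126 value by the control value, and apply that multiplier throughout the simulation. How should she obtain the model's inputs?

**1. Where does such a multiplier come from?**

It comes from two traction measurements at a particular coverage, so it depends on the control as much as on the treated cells. In this system, controls pull nearly three times as hard at about 80% as at 100%, while U0126-treated cells show no detectable change.

**2. What would her single multiplier get wrong?**

It would give the wrong direction before closure. The treated-to-control ratio is above one at 100% and below one at about 80%. Her model would therefore make the drug strengthen an open sheet, where treated cells actually pull less than controls.

**3. What should she measure and enter?**

She should seed one passage at two densities on one gel batch and measure both groups at both coverages on the same day, with equal exposure and independent repeats. This keeps differences between runs from being modeled as an effect of confluence. She should then replace the multiplier with four absolute values of root mean square traction over the covered area.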